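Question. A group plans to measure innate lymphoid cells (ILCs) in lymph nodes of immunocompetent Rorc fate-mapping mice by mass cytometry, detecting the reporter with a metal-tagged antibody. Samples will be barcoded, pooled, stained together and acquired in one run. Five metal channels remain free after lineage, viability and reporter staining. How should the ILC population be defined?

Model answer. Staining variation between batches is the usual anxiety, but pooling the samples removes it.

More important is that a genetic label and some exclusions will be taken as proof of cell type. Labels often reach beyond the populations for which they were validated, and the intended cells get credit for the rest. The mouse kidney driver γGT-Cre, for example, can also delete genes in the spine, possibly causing deformities that are blamed on the kidney.

The Rorc reporter likewise extends to αβ T cells, which abound in lymph nodes. Excluding CD3 and TCRβ seems sufficient, but T cells can reduce both at once. Changing the detector does not restore those molecules, so an inflated ILC count should be suspected.

By fluorescence cytometry of colon, lung and spleen, apparent T cells can make up roughly 40–80% of such a gate, and retained CD5 gives them away. The proportion with this instrument and tissue needs measuring. Assign separate metals to CD3, TCRβ and CD5. Within live, single, CD45-positive, lineage-negative, reporter-positive cells, exclude the first two and then display CD5, using the sample's T cells as a positive reference. Report only the negatives as ILCs. As a check, run RAG-deficient reporter mice, whose gate should lack the CD5-positive population.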